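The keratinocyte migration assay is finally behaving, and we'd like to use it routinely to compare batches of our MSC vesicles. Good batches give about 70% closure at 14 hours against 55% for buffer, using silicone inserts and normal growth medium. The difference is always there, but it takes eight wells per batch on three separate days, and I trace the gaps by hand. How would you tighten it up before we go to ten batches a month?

I'd automate the tracing first, then use your existing data to decide how many wells you need. Try the Wound Healing Size Tool in Fiji, check it against about 30 hand-traced images, and lock the settings. Image the same positions at zero and 14 hours and report area covered, which reduces the influence of starting gap width.

Next, try widening that 15-point window. Full growth medium probably keeps your baseline high, so compare it with quarter-strength supplements and with medium lacking EGF, each with and without vesicles. Keep whichever gives the best separation relative to scatter with healthy cells. If neither helps, your current medium is workable.

Freeze single-use aliquots of one good batch at minus 80°C as a reference, and bank keratinocytes at one passage. Titrate the reference once and choose a dose on the rising part of the curve, because saturation hides weak batches. Put reference and buffer on every plate, and express each batch's gain over buffer as a percentage of the reference's gain.

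Four wells on two days is a reasonable target, with a third day for borderline batches. Subsample your old runs to see whether that would have changed any decisions. Before setting pass limits, check that the shorter assay reliably flags a half dose of reference.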